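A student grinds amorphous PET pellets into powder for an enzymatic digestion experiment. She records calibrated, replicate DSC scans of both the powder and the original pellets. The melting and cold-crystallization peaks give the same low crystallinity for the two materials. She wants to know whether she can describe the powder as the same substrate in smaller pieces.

Compare both materials' mobile and rigid amorphous fractions before calling them equivalent.

1. Why is crystallinity insufficient? Grinding can turn readily hydrolyzed mobile material into resistant rigid material without creating crystals.

2. How are the fractions measured? Measure the first-heating heat-capacity step, ΔCp, between extrapolated baselines at the glass-transition midpoint. The mobile fraction equals ΔCp/(0.405 J/(g·K)). Subtracting it and fractional crystallinity from one gives the rigid fraction.

3. Which result disqualifies the powder? It fails if mobile content has dropped and rigid content has grown beyond measurement uncertainty, even with identical crystallinity.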